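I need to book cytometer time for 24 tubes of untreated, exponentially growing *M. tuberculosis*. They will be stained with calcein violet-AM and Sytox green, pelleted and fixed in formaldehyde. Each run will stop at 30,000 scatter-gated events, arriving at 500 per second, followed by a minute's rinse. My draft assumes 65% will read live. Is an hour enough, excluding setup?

My 65% marks a signal down just because it passes through harsh processing. Retained signals often outlast the cell, as membrane-anchored fluorescent proteins generally do in worms fixed with near-boiling water. So my guess is low, and if I were collecting a quota of live cells, I would overbook.

But my stopping rule counts cells whatever their colour. Such cultures actually read about 90–95% calcein-only and 0–5% Sytox-only with the gate drawn around the stained live cluster, and 60–70% belongs to ageing ones. Neither figure enters this sum. Each tube takes one minute to read and one to rinse, making 48 minutes. I'll book the hour.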